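Checking the voltage at which a current reverses is meant to identify the ion carrying it. In small suppressor cells from mouse tumors, however, electrical leak drags the apparent reversal of tiny proton currents toward zero. Insisting on the textbook value would probably exclude many valid recordings.

Similarly, enrichment over control fractions is meant to identify algal lipid droplet proteins. Yet an abundant, genuine coat protein can show none in crude preparations, possibly because it sheds into the controls. Both rules demand a signature that some true cases lack.

**Exercise**

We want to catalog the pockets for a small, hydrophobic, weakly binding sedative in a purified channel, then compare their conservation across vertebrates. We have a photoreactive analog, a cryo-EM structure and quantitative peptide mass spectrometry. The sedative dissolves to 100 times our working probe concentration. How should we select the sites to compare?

**Solution**

The tempting signature is loss of labeling with excess sedative. It would act like the reversal or enrichment requirement, and unprotected pockets would be the valid rejects. The comparison could then show perfect conservation simply because a variable pocket was omitted.

A real site can remain labeled at 100-fold excess. Tighter probe binding and shared occupancy are possible reasons, and the frequency is unknown. Unlike protein abundance in droplets, signal strength is a poor substitute, because labeling efficiency depends on local chemistry.

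Instead, compare curve shapes at 3, 10, 30 and 100 µM probe. Among sites that label early and saturate, rank protected ones first. Retain reproducible unprotected ones as unresolved, including them when structure or function supports a pocket. Dock both ligands and compare the pocket linings, which may sit one or two helical turns from the labeled residues.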